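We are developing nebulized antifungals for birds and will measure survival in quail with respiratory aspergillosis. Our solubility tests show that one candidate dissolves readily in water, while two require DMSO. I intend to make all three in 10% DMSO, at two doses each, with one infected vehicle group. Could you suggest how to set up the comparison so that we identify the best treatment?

Survival after nebulization reflects the drug, the solvent and their interplay in infected airways. A vehicle group captures only the solvent. DMSO can apparently erase high-dose protection from soluble silver drugs in mice; whether antifungals in quail behave similarly needs checking.

Deliver your soluble candidate in water, minimize DMSO for the others, and run concurrent infected shams for both vehicles. Add bridging groups receiving the soluble candidate in DMSO, prioritizing the high dose. Subtract each matching sham's survival, then estimate DMSO benefit minus water benefit with confidence intervals. Rank within vehicles unless you can exclude a meaningful gap.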